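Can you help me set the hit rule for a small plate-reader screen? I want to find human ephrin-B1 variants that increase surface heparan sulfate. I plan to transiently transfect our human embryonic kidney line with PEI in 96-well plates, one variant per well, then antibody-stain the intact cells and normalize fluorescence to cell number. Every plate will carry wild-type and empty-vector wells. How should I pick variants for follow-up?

The standard rule picks wells that exceed the plate's vector controls, but here it would also reward variants that merely counteract your reagent. PEI transfection lowers surface heparan sulfate staining in the human kidney line HEK293T, and wild-type ephrin-B1 scores above that lowered reference. Reading whole wells and correcting for cell number leave the problem intact.

Run the screen with Lipofectamine, which gives similar ephrin-B1 expression. Reserve untreated and secondary-only wells on each plate, and measure variant expression on a duplicate plate. Stain with 10E4 at 10 μg/mL in PBS with 1% BSA for 30 minutes at 4 °C, then wash and apply FITC anti-mouse IgM. Subtract background, correct for cell number, and divide by the vector value.

On the strength of bench observations, expect untreated, vector and wild-type wells to read alike. The first two show whether delivery affects your line, and wild type should not be treated as a positive control. Follow up the variants that reproducibly exceed both vector and untreated wells on the Lipofectamine plates.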